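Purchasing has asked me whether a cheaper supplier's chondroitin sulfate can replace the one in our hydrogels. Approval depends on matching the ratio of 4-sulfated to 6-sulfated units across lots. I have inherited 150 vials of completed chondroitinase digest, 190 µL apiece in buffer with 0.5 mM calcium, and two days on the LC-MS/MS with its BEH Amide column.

A column losing isomer resolution could make equivalent lots look different. Just boiling these vials would leave calcium, the suspected cause of rapid BEH Amide decline. To preserve separation, each gets 10 µL of 50 mM EDTA before heating, making 2.5 mM, about five times the calcium. I'll order regenerated cellulose filters too, because polyethersulfone or polypropylene plates may introduce PEG-like peaks. Since the column evidence is anecdotal and comes from another matrix, my verdict waits until repeat injections of a mixed-lot control show steady resolution.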